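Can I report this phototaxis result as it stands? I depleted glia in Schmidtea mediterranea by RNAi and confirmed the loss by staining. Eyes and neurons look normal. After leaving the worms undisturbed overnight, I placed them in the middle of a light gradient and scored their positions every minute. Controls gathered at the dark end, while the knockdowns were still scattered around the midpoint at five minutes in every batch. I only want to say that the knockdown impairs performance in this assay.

Yes, go ahead. A rested assay can mislead when glia-depleted worms perform almost like controls, because their defect may emerge only after sustained stimulation. In that case, you would test both groups before and after about 20 minutes of shaking under direct light. Your worms already fail after a night of rest, so the defect is in plain view and that challenge would add little. Compare the groups' positions directly, allowing for batches and repeated measurements and including worms that never arrived, and report the impairment as an effect of the knockdown.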